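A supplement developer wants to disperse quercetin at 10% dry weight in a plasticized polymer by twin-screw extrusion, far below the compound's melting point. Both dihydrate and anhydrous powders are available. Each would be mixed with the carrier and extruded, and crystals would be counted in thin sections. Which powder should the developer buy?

Similar counts from those two blends would invite the conclusion that the hydrate offers nothing, when only one way of feeding it had been examined.

Start from what is counted. Quercetin will not melt here, so its crystals disappear by dissolving in polymer, and that requires the polymer to flow. A blended hydrate is heated while the carrier is still softening, whereas one added later meets liquid at once. The count therefore reflects both the powder and its history in the barrel.

For 10% carbamazepine in Soluplus and vitamin E succinate, dihydrate kneaded into the melt turns amorphous at 60 °C and anhydrous drug does not. Processing experience says that blending first closes the gap. This is not established for quercetin, so form and feed point must be varied separately.

Melt the carrier, cool it within the torque limit, and introduce the dihydrate just before a strong kneading block. Repeat with anhydrous powder, then with preblended dihydrate, holding settings and dry loading constant. Assess each by polarized light and a degradation assay. Should all show crystals, retry with less quercetin or harder mixing. Otherwise, buy the powder for the simplest route that passes both tests.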